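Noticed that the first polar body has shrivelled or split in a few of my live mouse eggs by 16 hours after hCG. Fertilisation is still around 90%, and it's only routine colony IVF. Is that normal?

Yes, that's normal. The mouse first polar body is short-lived and often shrinks, divides or fragments within a few hours of ovulation. Ovulation occurs around 12 hours after hCG, so by 16 hours you should expect a mixture of intact, split and shrivelled polar bodies, and some eggs with none visible.

With fertilisation around 90%, there is nothing to change. Inseminate those eggs with the rest, and discard only the usual ones that are lysed, dark or have fragmented cytoplasm. Since a split first polar body can be mistaken for a second, score fertilisation by two pronuclei at about six to eight hours, or use your routine two-cell count the next morning.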